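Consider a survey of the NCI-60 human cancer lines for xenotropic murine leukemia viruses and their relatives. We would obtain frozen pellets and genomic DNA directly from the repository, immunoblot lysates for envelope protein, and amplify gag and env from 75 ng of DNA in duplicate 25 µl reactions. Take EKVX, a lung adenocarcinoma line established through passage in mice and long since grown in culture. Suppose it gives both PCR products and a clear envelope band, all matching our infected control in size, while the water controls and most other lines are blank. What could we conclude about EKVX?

I need to trace where each signal could have come from. Passage through mice gave EKVX an opportunity to acquire a xenotropic virus, which infects human cells readily, but it also mixed the tumour with mouse stroma. Mouse genomes carry many related endogenous proviruses, so even a fraction of one cell's DNA in 75 ng could give gag and env products of the right size. Water blanks would not reveal that.

Could mouse material have lasted all the way to this pellet? Free DNA and nondividing stroma would have been diluted away during long culture. A trace introduced during extraction could still fool the PCR, but it would not put envelope protein in a separately prepared lysate. To explain a clear band, I would need an appreciable population of mouse cells that had persisted in an established repository line and also expressed viral envelope. That is possible, but much less likely than infection. Contaminated reagents are a poor explanation too, since most other lines are blank.

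Then I ask what the measurements leave behind. The DNA reports two pieces of a viral genome, and the pellet reports cell-associated protein. Any released particles were largely discarded with the medium, so neither assay tests infectivity. Band sizes also cannot distinguish closely related viruses. These points limit how much I can claim without undermining the detection.

I would conclude that EKVX is very probably infected with a xenotropic murine leukemia virus or a close relative and expresses its envelope protein. Acquisition during mouse passage is the likeliest origin, and the result is no evidence that the patient was infected. A mouse IAP or mitochondrial PCR would close the remaining contamination question, sequencing would identify the virus, and transferring filtered medium to susceptible cells would test for infectious release. Meanwhile, I would handle the line as a virus producer.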